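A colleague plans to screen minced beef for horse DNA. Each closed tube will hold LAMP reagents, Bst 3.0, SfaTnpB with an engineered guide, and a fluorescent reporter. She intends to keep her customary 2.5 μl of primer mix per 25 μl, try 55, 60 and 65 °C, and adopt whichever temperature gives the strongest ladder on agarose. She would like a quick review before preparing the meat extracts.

The temperatures, the primer dose and the selection rule all need changing. At all three proposed settings, this enzyme pair in a full-strength mix makes DNA without lighting the reporter. Her best ladder would therefore select a test that misses horse meat. Even 55 °C, roughly the most SfaTnpB tolerates alone, fails in that mixture.

Detection is best at 46–48 °C in a more dilute reaction, and this carries across targets, so it is the right starting point for her primers. She should enlarge the reaction to 35 μl, with 1.2 μl primer mix and 1 μl polymerase, and give it 40 minutes at 48 °C followed by 5 minutes at 80 °C. Any scan should cover 44, 46 and 48 °C, with the lowest included on the chance that it does better.

She should rank conditions by fluorescence over blanks and by the smallest amount of horse DNA detected. A cool tube can shine strongly while showing no ladder at all. The plan can go ahead once it is rewritten around 48 °C, less primer and the fluorescent readout.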